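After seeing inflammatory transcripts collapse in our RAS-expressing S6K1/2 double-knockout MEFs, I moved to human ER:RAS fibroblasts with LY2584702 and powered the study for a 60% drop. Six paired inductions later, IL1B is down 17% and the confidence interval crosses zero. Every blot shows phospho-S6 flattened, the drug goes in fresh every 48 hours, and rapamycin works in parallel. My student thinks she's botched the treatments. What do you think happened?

My best bet is that the drug worked, but inhibition doesn't reproduce the knockout. In RAS-senescent human fibroblasts, LY2584702 can flatten phospho-S6 yet lower IL1A and IL1B only slightly, so 60% was optimistic. Your blots argue strongly against botched treatments, and rapamycin shows that the assay can detect suppression. I'd tell your student that today.

Phospho-S6 confirms drug activity but doesn't predict the cytokine response. Depleting either kinase can lower cytokines in these cells while barely changing it, so the move to human cells is a less likely explanation. Why the drug does less is unsettled. Either kinase may retain activity toward other substrates, and a knockout also removes any kinase-independent functions and allows long-term adaptation.

Rapamycin also acts through 4EBP1 and the translation of IL1A and MAPKAPK2, so don't expect LY2584702 to match it. Timing is a lesser possibility: the MEFs lacked S6K before RAS arrived, so if you add drug after induction, start it with the 4-OHT instead. If your blots were all taken soon after dosing, check one at 48 hours too.

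To confirm S6K dependence, knock down S6K1, S6K2 and both in the ER:RAS cells, alongside nontargeting siRNA with vehicle, LY2584702 or rapamycin. Add an S6K2 knockdown plus drug arm. Run three or four inductions, confirm depletion by blotting for the kinases at harvest around day six to eight, and measure IL1A, IL1B, IL6 and CXCL8, plus secreted IL-6.

I'd expect double knockdown to work best. If S6K2 knockdown plus drug matches it and beats either alone, incomplete coverage is plausible. If the drug adds little, rescue with wild-type versus kinase-dead S6K1 before assuming a noncatalytic role. If double knockdown does little, suspect the model, and try the drug on your wild-type RAS MEFs.

I wouldn't simply add inductions. Your result is compatible with a modest effect or none, and detecting a true 17% drop takes over ten times the replication of a 60% drop. If the interval excludes 60%, that is already a useful finding, though it doesn't make S6K dispensable.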